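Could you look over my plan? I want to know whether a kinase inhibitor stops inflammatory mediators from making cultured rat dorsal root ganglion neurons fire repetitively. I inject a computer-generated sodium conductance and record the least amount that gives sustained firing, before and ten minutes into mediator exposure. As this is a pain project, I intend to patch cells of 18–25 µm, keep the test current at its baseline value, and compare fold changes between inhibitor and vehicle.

Patch neurons above 30 µm instead, choosing transient spikers that added conductance can convert. Small cells already sit near their tipping point, leaving little shift to block. Larger cells lose roughly half to two-thirds of their threshold. Evidence is limited, so confirm this with vehicle first.

In each condition, reset to −65 mV and raise the conductance, rechecking rheobase, until a two-second rheobasic step evokes more than three spikes. Divide by capacitance. Score zero if mediators alone suffice. Compare before-minus-during differences, accounting for baseline, because log fold changes fail at zero.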